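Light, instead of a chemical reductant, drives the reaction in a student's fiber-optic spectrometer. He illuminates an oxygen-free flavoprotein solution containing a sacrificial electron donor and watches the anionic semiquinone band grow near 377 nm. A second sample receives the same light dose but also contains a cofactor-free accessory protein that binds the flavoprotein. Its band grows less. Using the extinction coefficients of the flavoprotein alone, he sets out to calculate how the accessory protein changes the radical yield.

**Question 1. Does the smaller band establish a smaller yield?**

No. Absorbance depends on both concentration and extinction coefficient. The accessory protein could lower the coefficient while raising the concentration, in which case his calculation would label a promoter an inhibitor.

**Question 2. Which measurement settles the matter?**

He should freeze equally illuminated samples with and without accessory protein and count spins by electron paramagnetic resonance (EPR). Double integrals are converted to concentrations using standards of known spin content, all recorded at the same nonsaturating settings. An unilluminated sample reveals background, and lines much narrower than 13–15 G are not product. These counts give yields but no formation rates.

**Question 3. How can he tell whether binding alters the band?**

He should make the semiquinone first, then add accessory protein anaerobically in the dark at the working concentration. A prompt fall below the dilution-corrected sum of the separate spectra, with an unchanged EPR count, indicates an optical effect. The precedent is only one protein pair, so this test is necessary. Agreement for all relevant redox states would justify his original coefficients.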